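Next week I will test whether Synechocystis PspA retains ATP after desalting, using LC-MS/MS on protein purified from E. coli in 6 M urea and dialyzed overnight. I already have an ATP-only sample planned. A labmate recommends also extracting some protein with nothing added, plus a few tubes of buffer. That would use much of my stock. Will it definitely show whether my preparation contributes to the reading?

Yes, provided the blanks are clean and trace spikes are detectable. This protein can show ATP and ADP without being offered any, and your ATP-only sample would let that pass as binding.

Extract untreated protein at two amounts, in replicate, and inject it before anything given ATP. Signal above buffer that increases with protein locates nucleotide in the preparation, without establishing its origin. Extract and inject buffer among the treated samples too, removing any contamination and repeating. Spend the protein, and account for its nucleotide content before claiming retention.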